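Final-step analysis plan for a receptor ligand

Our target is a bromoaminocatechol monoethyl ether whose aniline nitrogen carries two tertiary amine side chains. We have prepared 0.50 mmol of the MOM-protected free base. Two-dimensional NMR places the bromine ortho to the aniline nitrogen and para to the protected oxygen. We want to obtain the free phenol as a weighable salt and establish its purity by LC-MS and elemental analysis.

Match the acid to the ring halogen by generating HBr. Methanolic HCl risks both debromination and chlorine substitution on this ring, whereas bromide should let any released bromine return. Slowly add 0.15 mL of acetyl bromide to the substrate in 5 mL of dry methanol at −60 °C. Stir for 30 minutes, then about 12 hours at room temperature. Once conversion is complete, isolate the hydrobromide by evaporation alone. The mechanism is unproven, so inspect the crude LC-MS for peaks 44 (chloro) and 78 (debrominated) units below the product's ⁷⁹Br ion.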